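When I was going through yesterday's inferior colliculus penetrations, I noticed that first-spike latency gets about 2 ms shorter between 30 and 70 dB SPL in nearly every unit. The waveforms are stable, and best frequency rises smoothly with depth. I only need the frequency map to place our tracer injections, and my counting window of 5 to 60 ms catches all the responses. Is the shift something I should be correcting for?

No, there's nothing to correct. First-spike latency normally shortens with level because louder sounds bring the response to threshold sooner, and 2 ms over 40 dB is ordinary for the inferior colliculus. Your window catches all the responses, so the shift can't alter your counts or frequency map.

Go ahead and place the injections, using best frequencies measured near threshold, where tuning is sharpest.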